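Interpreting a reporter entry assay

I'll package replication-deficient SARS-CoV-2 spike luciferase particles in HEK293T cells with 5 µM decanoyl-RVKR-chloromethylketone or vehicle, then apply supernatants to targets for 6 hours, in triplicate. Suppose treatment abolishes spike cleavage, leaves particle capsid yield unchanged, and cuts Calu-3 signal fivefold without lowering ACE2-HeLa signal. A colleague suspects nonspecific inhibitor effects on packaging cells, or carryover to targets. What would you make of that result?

Let's draw the two routes into a cell. Furin normally cuts spike at S1/S2 in the packaging cell, which prepares it for TMPRSS2 activation at the surface of Calu-3 cells. ACE2-HeLa cells have little TMPRSS2 and admit particles through endosomes, where cathepsins can activate spike without that earlier cut. So losing cleavage should hurt Calu-3 entry and spare HeLa entry.

Now suppose the inhibitor simply made the packaging cells sick. We would expect fewer particles, or particles generally worse at delivering their reporter. Capsid yield is unchanged, and the same supernatants give undiminished HeLa signal. To explain the result, a general defect would have to cost about 80% of activity while remaining invisible in HeLa cells. Provided that readout is in its linear range, this is very unlikely.

Carryover deserves a little more thought, because we do transfer supernatant. However, general toxicity or luciferase inhibition should show in HeLa cells too. We would need a Calu-3-selective effect, such as inhibition of TMPRSS2, strong enough to remove four fifths of entry. We start with only 5 µM of a reactive chloromethylketone, which decays in warm medium during production, and then expose the targets for just six hours. A small contribution is possible, but a fivefold effect is improbable, especially beside the demonstrated loss of cleavage. If we want to close that gap, we can add inhibitor to vehicle particles at the moment of transfer, at the highest concentration that could carry over, and expect little change.

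We should read this as evidence that cleavage by furin or a related convertase during particle production promotes efficient Calu-3 entry and is dispensable in ACE2-HeLa cells. The unchanged capsid yield and preserved HeLa signal largely answer the colleague's concerns.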